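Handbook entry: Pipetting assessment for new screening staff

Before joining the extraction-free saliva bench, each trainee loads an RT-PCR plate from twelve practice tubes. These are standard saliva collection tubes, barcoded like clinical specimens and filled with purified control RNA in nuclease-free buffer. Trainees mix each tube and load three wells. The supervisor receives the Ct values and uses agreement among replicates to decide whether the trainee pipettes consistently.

1. Confirm that you have the practice tubes. With real unextracted saliva, mixing can resuspend inhibitory debris and cause false negatives, so it is settled for at least five minutes and sampled from above. That benefit varies among labs and needs checking locally with spiked saliva.
2. Mix the practice tubes normally and load straight away. They contain only purified RNA and buffer, so there is nothing to settle, and mixing keeps the aliquots uniform.
3. Compare the spread of each triplicate with the usual acceptance limit, since saliva particles cannot explain any scatter here.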